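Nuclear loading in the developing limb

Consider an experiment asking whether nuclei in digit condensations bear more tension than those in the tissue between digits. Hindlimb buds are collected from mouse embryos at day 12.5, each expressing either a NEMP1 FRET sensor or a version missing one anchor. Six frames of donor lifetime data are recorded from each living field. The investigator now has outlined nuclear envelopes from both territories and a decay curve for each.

Subtracting the truncated construct seems natural, because removing an anchor ordinarily increases FRET and shortens donor lifetime. For NEMP1 and nesprin-2G in limb buds, however, the control can read longer, making subtraction imply negative tension. This observation comes from one laboratory, lacks a proven cause and does not demonstrate compression.

Begin with reliable lifetimes. Fit the complete field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, and trim the background-dominated tail by one automatic rule. Pool each envelope's frames and refit with τauto and the response held constant. Retain only τsignal, since the fast term is probably autofluorescence.

Each reference then answers its own question. A donor-only construct establishes zero FRET and should read longest. A correctly localised truncated construct reveals regional artefacts, and should read equally in both territories. Rho-kinase inhibition establishes force dependence by shortening the sensor's lifetime, while stretch should raise its mean or widen its distribution.

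Finally, compare the construct means. Use the control as a baseline only when it lies below the sensor and relaxation brings them closer. Report digit versus interdigit differences within the full-length sensor, replicated across embryos.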